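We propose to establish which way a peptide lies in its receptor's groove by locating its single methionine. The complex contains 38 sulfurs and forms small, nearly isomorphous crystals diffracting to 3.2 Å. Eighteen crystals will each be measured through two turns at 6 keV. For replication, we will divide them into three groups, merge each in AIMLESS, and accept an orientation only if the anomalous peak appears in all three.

My reservation about this replication scheme is that each replicate must recover a difference of about one part in a hundred from several independently measured specimens. With so little margin, imperfect scaling can obscure the effect, and replicates processed alike can all miss it.

The effect here is sulfur's Bijvoet difference. AIMLESS can leave almost no detectable signal in data of this kind, probably because its remaining scaling errors are comparable in size. Splitting the crystals also cuts multiplicity to a third. I would suspect that three blank maps reflected the analysis, although they could easily be read as a disordered peptide. How much a model-phased map suffers will need checking.

Please make one merge of all eighteen the primary analysis, using phenix.scale_and_merge on consistently indexed, unmerged data with Friedel mates kept apart. Its local scaling and anomalous weighting can recover signal without any new measurements. Compare it with the AIMLESS merge, using the receptor's known sulfurs as controls, and split the data only if those stay visible in each group. Plan generously, too. For sulfur phasing, an anomalous multiplicity near 60 can be inadequate, and 250 or more is a safer aim, though that guide rests on little evidence.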